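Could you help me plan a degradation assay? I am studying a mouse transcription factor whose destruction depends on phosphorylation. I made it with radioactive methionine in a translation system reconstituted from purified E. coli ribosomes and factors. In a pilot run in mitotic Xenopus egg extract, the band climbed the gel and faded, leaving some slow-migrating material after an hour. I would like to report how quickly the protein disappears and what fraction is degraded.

Patterns like yours arise when extract kinases add phosphates, slowing migration, while the proteasome removes molecules carrying the destruction signal. For some proteins, further phosphorylation may protect the survivors.

Reticulocyte lysate can exaggerate that residue by phosphorylating the protein during translation, giving it a head start toward protection. With such material, I would compare untreated substrate with a portion treated with bead-bound alkaline phosphatase and cleared on a spin column. Your reconstituted system lacks those lysate kinases, so use your translation without phosphatase treatment.

1. Add 2 µL to 18 µL of mitotic extract at 25°C, alongside interphase and proteasome-inhibited controls.
2. Collect 2 µL samples from time zero through about an hour.
3. Sum every form of the protein in each lane and divide by the sum at time zero.
4. Report the rate of loss and the final level. One minus that level is the fraction degraded.

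Confirm the shift by treating immunoprecipitated protein with lambda phosphatase. Standardize calcium and EGTA, and repeat with independent extracts, because bacterial translation does not eliminate variability.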